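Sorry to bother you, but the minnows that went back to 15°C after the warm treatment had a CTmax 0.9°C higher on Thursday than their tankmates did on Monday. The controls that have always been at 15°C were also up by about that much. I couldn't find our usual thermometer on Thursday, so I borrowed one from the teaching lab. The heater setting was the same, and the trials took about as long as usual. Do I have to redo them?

Probably not. Your controls rose by the same amount and the trials took the usual time, so the borrowed thermometer most likely reads about 0.9°C higher than your usual one.

To check, put both in the same stirred bath at 15°C and at a couple of temperatures around your CTmax values, ideally alongside a calibrated reference. Use the same immersion depth as in the trials, since that can affect the reading. If the gap near CTmax is about 0.9°C, correct Thursday's values by the measured difference and mention it in your methods. Label the borrowed thermometer now, before it disappears among identical ones in the teaching lab.

If the two agree, something else differed on Thursday, most likely who judged the endpoint or the time of day. In that case, or if the usual thermometer never turns up, compare the treated fish with their own day's controls and include day in the model. A shift shared by both groups drops out of that comparison. You would only need to repeat trials if you need absolute values and can't establish the offset, and then I'd use untested tankmates, since a previous trial can itself raise CTmax.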